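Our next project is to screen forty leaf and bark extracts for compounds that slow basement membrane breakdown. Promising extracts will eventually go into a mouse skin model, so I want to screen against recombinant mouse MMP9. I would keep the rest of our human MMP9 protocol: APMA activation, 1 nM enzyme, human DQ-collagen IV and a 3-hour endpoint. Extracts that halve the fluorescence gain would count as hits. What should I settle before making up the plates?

Settle the substrate, and use DQ-gelatin for the mouse screen. At 1 nM, human MMP9 digests human DQ-collagen IV, but mouse MMP9 should be expected to give no usable signal, even if it cleaves gelatin. Your extracts would have no fluorescence gain to halve, and you might wrongly blame a dead enzyme.

Combine 1 nM activated mouse MMP9 with 25 µg/ml DQ-gelatin, with and without extract, and include no-enzyme blanks. Read at 485/520 nm after 30 minutes. Once the uninhibited wells clearly exceed the blank, score percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

If collagen IV is essential, first run both enzymes at 1 nM on both DQ substrates with blanks. Add a mouse dose that matches or exceeds the initial human gelatin rate, although nobody has established that more enzyme will help. Human enzyme that cleaves only gelatin calls for a check of the collagen and reader. If a mouse dose clearly cleaves collagen, screen at that dose. If it cleaves only gelatin, screen your forty extracts on gelatin.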